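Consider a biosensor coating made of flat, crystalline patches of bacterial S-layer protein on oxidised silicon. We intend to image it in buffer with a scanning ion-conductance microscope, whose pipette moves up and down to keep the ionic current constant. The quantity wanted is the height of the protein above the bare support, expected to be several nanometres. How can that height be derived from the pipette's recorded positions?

Let the pipette hover a distance g above each surface. For a coating of height H,

measured step = H + g(protein) − g(support).

The step equals H only when the gaps match. For gel-phase bilayers on mica, unequal surface charges make the mismatch depend on bias, producing errors of nanometres. For this protein, that is a risk to test.

Averaging polarities would work only if the mismatch reversed exactly, which it does not for those bilayers. Subtracting the images eliminates H itself and leaves only an indication of charge contrast.

Therefore, record one edge at +100, −100 and +100 mV, letting it settle for 2–5 minutes after each switch. A shift that reverses points to charge, while one that persists suggests drift or sample change. Equal readings can still both be low.

A step between stacked layers with identical exposed faces would cancel the gaps and give layer thickness. For the height above the support wanted here, use atomic force microscopy in the same buffer at about 100 pN, and check it against the protein's expected dimensions, since charge can influence that reading too.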